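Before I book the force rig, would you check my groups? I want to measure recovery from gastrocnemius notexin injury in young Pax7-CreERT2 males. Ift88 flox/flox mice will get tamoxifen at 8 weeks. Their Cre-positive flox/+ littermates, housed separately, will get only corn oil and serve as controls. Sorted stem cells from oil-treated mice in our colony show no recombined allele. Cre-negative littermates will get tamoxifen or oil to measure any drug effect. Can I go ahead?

Your flox/+ controls get only oil and show no background recombination, so they keep two working Ift88 copies. A floxed allele continues to function until Cre excises it.

Heterozygous controls become a problem when tamoxifen actually deletes that copy. In young males, stem cell ciliation and early strength recovery then lie between wild type and knockout, which makes the knockout effect look smaller. Your controls undergo no deletion, so there is no need to breed replacements.

1. Confirm the genotypes and give tamoxifen or oil on the same schedule and in matching volumes. Keep the separate housing you planned, which prevents tamoxifen carryover.
2. Allow the same interval after dosing in all groups, then record each animal's baseline tetanic force.
3. Set aside at least four knockouts and four controls for uninjured myofiber isolation. Stain for PAX7 and detyrosinated tubulin, score ciliation with the labels hidden, and compare one value per mouse. Clear loss in knockouts shows that induction worked.
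4. Injure the remaining animals by your approved procedure, spreading the groups evenly across sessions.
5. Measure tetanic force on days 7 and 14 with the operator blinded, and express each reading as a fraction of that mouse's baseline.
6. Compare the two Cre-negative groups. This estimates what tamoxifen itself does to recovery, which matters because only one of your main groups receives it.
7. Compare knockouts with the oil-treated flox/+ mice, subtract the drug effect estimated from the Cre-negative groups, and report the result with a confidence interval.

Your oil-treated flox/+ littermates are valid two-copy controls. Book the rig and run the groups as planned.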